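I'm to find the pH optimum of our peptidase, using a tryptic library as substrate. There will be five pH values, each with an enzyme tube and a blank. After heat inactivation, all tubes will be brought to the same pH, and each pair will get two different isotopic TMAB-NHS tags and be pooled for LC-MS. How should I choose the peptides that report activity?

The obvious worry is that labeling efficiency depends on pH, but the tubes will all match by then. What remains is that enzyme and blank meet different preparations of a reactive chemical. Such chemicals can make species that were never in the sample, at the expense of the one being counted. It reminds me of the plant bZIP60 assay, where PCR can produce a spliced-size product from wholly unspliced template, probably because of hairpins. The readout imitates the enzyme.

If my enzyme tube's tag eats into a reporter, I'll see activity even at a pH where there is none, and call the optimum broader than it is. If the blank's tag does, I'll miss weak activity.

With TMAB-NHS, the known culprits are impurities that can iodinate Tyr and His and cyanylate Cys. I'll add variable modifications of +125.897 and +251.793 Da for the first two and +24.995 Da for Cys. No peptide containing these residues will be a reporter, even if I find only its unmodified form, because side products can escape detection. I'll also reverse the tags in the replicate and require the loss to stay with the enzyme.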